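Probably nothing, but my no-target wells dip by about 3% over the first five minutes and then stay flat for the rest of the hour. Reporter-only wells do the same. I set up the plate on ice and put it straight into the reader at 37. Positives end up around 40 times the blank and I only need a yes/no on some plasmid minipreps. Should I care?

No, your assay is fine. The dip is almost certainly the plate warming from ice to 37 °C, since many fluorophores get slightly dimmer as they warm, and five minutes is about the time a plate takes to settle. Your reporter-only wells do the same thing, so it isn't coming from the enzyme or guide. A 3% shift cannot change a call when positives reach 40 times the blank.

For the minipreps, I would keep the setup and score it simply:

- Read at a fixed time, such as 30 or 60 minutes, and compare each well with the no-target wells at that same time.
- Use a generous cutoff, such as five times the blank, and repeat anything close to it.
- Include a known positive and, if you have it, empty vector. Miniprep DNA is so concentrated that a little carryover can light up a negative well.

If you ever want initial rates, leave out the first five minutes, or warm the plate first and start the reaction by adding target. For a yes/no answer, there is no need to do either.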